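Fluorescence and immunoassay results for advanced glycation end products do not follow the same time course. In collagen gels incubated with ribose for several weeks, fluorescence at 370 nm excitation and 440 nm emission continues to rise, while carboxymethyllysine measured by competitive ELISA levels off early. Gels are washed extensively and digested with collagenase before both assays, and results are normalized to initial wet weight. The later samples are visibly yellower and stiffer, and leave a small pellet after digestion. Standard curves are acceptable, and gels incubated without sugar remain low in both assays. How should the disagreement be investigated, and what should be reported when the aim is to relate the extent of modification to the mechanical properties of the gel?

The disagreement is probably real, because the assays measure different products. Carboxymethyllysine (CML) is neither fluorescent nor a crosslink, and it can plateau while fluorescent products accumulate. However, the pellet suggests that late samples are also under-recovered, and crosslinked fragments may hide epitopes from the antibody.

First, run serial dilutions of early and late digests, with a CML-albumin spike. A plateau that disappears on dilution indicates that the ELISA was out of range, while nonparallel curves or poor recovery suggest interference. Dilute fluorescence samples to an absorbance below 0.1 at 370 nm and subtract a collagenase blank.

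Next, hydrolyze supernatants and pellets separately in 6 M HCl at 110 °C for about 18 hours and measure hydroxyproline. If the pellet holds appreciable collagen, add a proteinase K digestion for all samples, inactivating it before ELISA. Any remaining doubt is best settled by LC-MS/MS of whole gels, reduced with borohydride before hydrolysis to prevent artifactual CML.

Report both markers separately per amount of collagen in the digest, together with the insoluble fraction. Plot modulus against fluorescence as a crosslinking proxy, using time-matched sugar-free controls. Pentosidine by HPLC is a more specific marker, although it represents only a small share of the crosslinks.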